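When two measurements draw on different parts of something, the contrast between those parts gets credited to whatever was being tested.

Scaffolds made from pig intestine illustrate this. They contain smooth and wrinkled regions, and blood vessel cells survive better on the smooth ones, for reasons unknown. Assign one cleaning detergent to each region, and the worse detergent can win simply by receiving better tissue.

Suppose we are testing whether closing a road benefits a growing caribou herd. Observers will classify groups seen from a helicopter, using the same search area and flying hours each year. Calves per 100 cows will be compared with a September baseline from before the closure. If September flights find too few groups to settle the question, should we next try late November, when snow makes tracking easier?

The switch would alter what can be found on just one side of the comparison, letting a new sample masquerade as an effect.

| Scaffold | Caribou |
|---|---|
| Detergent | Road open or closed |
| Region tested | Portion of herd visible that month |
| Cell survival | Observed calf:cow ratio |

The direction has to come from field knowledge. Ratios can climb during autumn while calves are still dying, possibly because mothers regroup later than other cows. Expect perhaps ten extra calves per 100 cows a month in a growing herd, though the evidence is narrow. A useless closure could look successful.

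Later flights are thus no stricter a test. Add September effort first. If November is unavoidable, estimate the daily slope from historical growth-period surveys, allowing for year and herd, and adjust every ratio to one reference day. Carry both confidence limits and sampling error through, and accept an increase only if it persists.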